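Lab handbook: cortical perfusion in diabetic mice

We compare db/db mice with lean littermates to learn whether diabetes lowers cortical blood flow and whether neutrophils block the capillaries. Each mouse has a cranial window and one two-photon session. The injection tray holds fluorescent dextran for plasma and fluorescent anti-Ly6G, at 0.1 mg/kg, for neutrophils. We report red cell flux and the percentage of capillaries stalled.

1. **Inject dextran alone and record flux first.** Report this comparison as the diabetic deficit. Even a non-depleting dose of anti-Ly6G can raise flow in amyloid mice while leaving wild-types unchanged, probably by weakening neutrophil adhesion. Healthy mice have few stalls to release, so dosing everyone equally could hide part of our deficit too.
2. **Count stalls as stationary shadows in the plasma.** This gives a baseline without touching Ly6G.
3. **Give the antibody last to identify the cells.** Later stall counts and durations may be too low, even if some neutrophils remain visibly stuck.
4. **Follow the same vessels to the end of the session in both groups.** Give additional mice vehicle or isotype to account for drift, and test the genotype-by-treatment interaction. This check matters because the low-dose evidence is limited to one amyloid model, other labs' results are mixed, and diabetes needs its own test.
5. **Mark older, uncalibrated recordings as "after anti-Ly6G".** They may understate the deficit, and another model's correction factor cannot tell you by how much.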